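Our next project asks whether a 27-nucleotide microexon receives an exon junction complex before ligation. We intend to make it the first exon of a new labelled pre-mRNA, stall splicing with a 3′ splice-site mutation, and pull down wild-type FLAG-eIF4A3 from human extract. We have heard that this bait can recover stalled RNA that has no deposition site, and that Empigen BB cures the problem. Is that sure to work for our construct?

It is likely to, but a new construct needs its own control. On a model pre-mRNA, 1% Empigen removes eIF4A3 recovery of stalled RNA lacking the site, while deposited complexes survive without crosslinking. The lost signal most likely represents eIF4A3 riding on spliceosomal proteins.

1. Build stalled versions with a long first exon and a 15-nucleotide one. The first shows what deposition looks like, and the second has no room for a site 20–24 nucleotides upstream of the junction.
2. Splice all three RNAs with bait already present, because late addition on ice fails. Include tag-only reactions for background.
3. Divide each reaction between mild buffer and the same buffer with 1% Empigen, maintained through binding and all washes. The detergent could cost some real complexes too, so the pair is useful when bands are faint.
4. Skip UV, as it adds little.
5. Compare background-subtracted recovery relative to input, since the constructs may splice unequally.

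Call the microexon loaded if it comes down in Empigen along with the long exon while the 15-nucleotide control stays at background.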